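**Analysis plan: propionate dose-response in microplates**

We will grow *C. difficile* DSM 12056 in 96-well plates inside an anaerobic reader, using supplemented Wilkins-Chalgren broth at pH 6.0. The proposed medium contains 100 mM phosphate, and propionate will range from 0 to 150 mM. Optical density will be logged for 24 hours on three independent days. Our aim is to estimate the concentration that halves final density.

Phosphate will enter the design as a second factor, at 0, 10, 50 and 100 mM. Although harmless alone at this pH, 100 mM phosphate pushes inhibition by 100–150 mM propionate to nearly complete, whereas 10–50 mM does not deepen it. Zero-dose wells cannot reveal this. Behaviour at low propionate doses is less certain, so every dose will be crossed with every buffer level.

We will normalize blank-corrected densities to zero-dose wells of the same buffer level, fit separate curves, and compare them with day as a blocking factor. Starting and final pH will be measured in companion wells. An additional dose series will substitute NaCl for the planned phosphate at equal ionic strength.

If the curves coincide and controls grow normally, we will keep 100 mM. Otherwise, after excluding pH differences, we will try the weakest buffer holding pH within about 0.2–0.3 units, which may or may not lie in our range. A residual shift will prompt lower total salt if NaCl matched to that buffer shares it, and a different buffer if not. We will report the estimate from conditions with stable pH and no shift.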